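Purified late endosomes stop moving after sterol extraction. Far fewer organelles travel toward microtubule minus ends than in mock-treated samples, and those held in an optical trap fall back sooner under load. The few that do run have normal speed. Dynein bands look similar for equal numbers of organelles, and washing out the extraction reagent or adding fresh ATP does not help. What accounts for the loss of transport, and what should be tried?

Most likely, sterol extraction has dispersed the dynein without removing it. On late phagosomes, cholesterol-rich membrane domains can cluster dyneins so that several engage one microtubule together. Scattered motors would give fewer runs and earlier detachment under load, with normal speed and unchanged blots. Neither washout nor ATP would replace the missing sterol. This may not hold in every system, so check it on your endosomes.

Two other causes are worth considering. Rab7, dynactin or an adaptor may have been lost, leaving dynein bound but poorly activated. Extraction can remove Rab7 and disperse dynein at once, so it cannot tell you which stops transport. Less likely, the reagent may have removed phospholipids or damaged the membrane, particularly if it was cyclodextrin at a high dose.

I'd try these in order:

1. Put cholesterol back. Incubate extracted organelles with cholesterol-loaded methyl-beta-cyclodextrin, starting around 1 mM cyclodextrin for 15 to 30 minutes and titrating, then wash. Compare mock, extracted and replenished samples from one prep, scoring motile fraction, run length and trap force. Rescue without added protein is the quickest evidence against loss of a cofactor.
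2. Repeat the extraction with cholesterol-saturated reagent, which should preserve transport if sterol loss is the cause. Check depletion and repletion with filipin or an enzymatic assay, since overloading can also alter motility.
3. Blot equal organelle numbers for dynactin p150, Rab7, RILP and LIS1, and check the extraction supernatant. Don't normalize dynein to Rab7 or flotillin, since losing half of either would make unchanged dynein appear doubled. If something has come off, try adding cytosol with and without cholesterol.
4. Image dynein on individual organelles, ideally by STED or STORM. Dispersal predicts fewer bright clusters at the same total intensity. This is the direct test, since rescue alone shows only that sterol matters. To separate dispersal from Rab7 loss, try dispersing clusters with purified lipophosphoglycan, verifying that cholesterol, Rab7 and dynein remain.

In the trap, compare time spent under load and the frequency of high-force events on organelles of similar size. Score plus-end runs too, because preserved kinesin transport argues against general damage.

If nothing rescues, check retention of a preloaded fluorescent dextran and reduce the extraction dose and time. Keep the mock on the same schedule throughout, as isolated organelles lose motility within hours.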